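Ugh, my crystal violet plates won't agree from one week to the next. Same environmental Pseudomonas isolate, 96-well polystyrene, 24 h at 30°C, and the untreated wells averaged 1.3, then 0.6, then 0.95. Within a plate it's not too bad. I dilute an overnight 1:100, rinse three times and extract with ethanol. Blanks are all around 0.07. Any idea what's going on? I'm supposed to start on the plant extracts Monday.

My first suspect is the overnight culture. A 1:100 dilution carries over any differences in its age, density and clumping, which would shift a whole plate together. Use a fresh streak from the freezer, fix the tube, volume, shaking and time (say 16 to 18 hours), then vortex and dilute to OD600 0.02. Avoid serial subculturing, as Pseudomonas readily produces variants with different stickiness.

Next is timing. Many pseudomonads disperse as nutrients run out, so 24 hours may fall on a steep decline. Stain separate plates at 8, 16, 24 and 30 hours and choose the flattest strong region. Use one medium batch and plate type, humidify, and fill the outer wells with water.

Rinsing and extraction come third. Dip plates gently and consistently, dry fully, and extract for 15 minutes in 30% acetic acid, which dissolves the dye more reliably than ethanol.

Before Monday, put three independent overnights on those time-course plates and read OD600 before rinsing. Disagreement between cultures points to the inoculum, while large changes between time points implicate timing. If neither appears, suspect handling.

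You can still start on schedule, because some weekly drift is normal. Express results as a percentage of the solvent control on the same plate, and repeat on three days. Include cell-free extract blanks, since plant compounds can bind dye, and keep reading growth so you don't mistake toxicity for antibiofilm activity.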